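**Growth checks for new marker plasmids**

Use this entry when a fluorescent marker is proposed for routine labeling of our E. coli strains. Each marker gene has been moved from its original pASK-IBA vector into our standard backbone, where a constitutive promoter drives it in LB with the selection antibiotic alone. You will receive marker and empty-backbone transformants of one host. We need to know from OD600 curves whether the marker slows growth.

1. Confirm the promoter on the plasmid map, because it determines the schedule. With tet-inducible vectors, anhydrotetracycline at inoculation can inhibit even the empty control and obscure an insert's effect. These markers are constitutive and receive no inducer, so that concern does not apply. Measure from inoculation as normal.
2. Grow overnights from at least three colonies per plasmid. Separate colonies keep one odd clone from deciding the result.
3. Dilute all cultures to OD600 0.05 in one batch of selective LB, so that they start under equal conditions.
4. Record OD600 immediately and at 30-minute intervals until growth levels off. Keep the early readings, since they cover most of the exponential phase. Dilute turbid samples, which otherwise read too low.
5. Calculate growth rate as the slope of the straight portion of ln(OD) versus time. This makes small differences in inoculum unimportant.
6. Report the marker's rate relative to the empty backbone's, with the spread among replicates. The backbone accounts for plasmid carriage and selection, so a reproducible shortfall is the marker's cost.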